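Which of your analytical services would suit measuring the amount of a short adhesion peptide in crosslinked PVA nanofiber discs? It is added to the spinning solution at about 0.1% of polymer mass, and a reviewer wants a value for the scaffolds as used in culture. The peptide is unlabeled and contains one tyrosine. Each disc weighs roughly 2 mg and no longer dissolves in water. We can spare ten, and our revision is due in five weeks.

Targeted LC-MS/MS after acid hydrolysis is my first choice. I can't run samples myself, so ask a core facility or contract lab for amino acid analysis with isotope-labeled internal standards. Hydrolysis releases the amino acids even from bound peptide, so the discs needn't dissolve in water.

Each disc holds about 2 µg at most, and washing may have removed much of that. Tyrosine absorbance, BCA and nitrogen analysis won't be reliable against so much polymer. Amino acid analysis with fluorescence detection is a reasonable alternative if the lab can demonstrate recovery from PVA.

Send three pools of three discs, washed, sterilized and soaked as for culture, and keep one spare. Use PBS for soaking, since both serum and the amino acids in medium would swamp the result. Include peptide-free crosslinked discs and some pure peptide, and have the lab test blanks and spike recovery first. Ask them to quantify stable residues, because tyrosine can be lost to aldehydes and hydrolysis.

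Book now and request results within three weeks. Report micrograms of peptide per milligram of dry scaffold, or an upper bound if it falls below the quantification limit.

If little remains and your fibers are PVA/poly(acrylic acid)/glutaraldehyde cured in HCl vapor, try soaking future batches in 1 M NaOH (corrosive) for 12 hours before any washing to limit leaching, provided the peptide tolerates alkali. For the reviewer's value, keep your original preparation.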